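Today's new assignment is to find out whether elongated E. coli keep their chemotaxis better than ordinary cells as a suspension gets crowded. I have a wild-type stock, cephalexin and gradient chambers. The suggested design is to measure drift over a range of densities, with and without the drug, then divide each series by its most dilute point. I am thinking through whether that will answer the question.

Dividing by the dilute point cannot cancel something that grows with encounters, and adhesion does. Cephalexin can markedly strengthen Antigen 43 aggregation, so I might blame length for drift lost to clumping. My first job is a settling comparison of both cultures, as concentrated and prolonged as my most demanding run. Aggregation through Antigen 43 would mean using Δflu throughout. I would validate it against the parent for untreated chemotaxis and collective motion, then make sure the lengthened mutant stays dispersed and swims normally. Until adhesion is excluded, I will claim nothing about shape.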